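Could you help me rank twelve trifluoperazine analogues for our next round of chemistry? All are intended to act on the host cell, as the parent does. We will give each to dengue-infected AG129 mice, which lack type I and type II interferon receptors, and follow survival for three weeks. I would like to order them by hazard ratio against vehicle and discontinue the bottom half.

That ranking could discard active compounds. Trifluoperazine inhibits dengue in wild-type macrophages but fails in AG129 macrophages and mice, and its analogues might too.

First test each against vehicle in infected bone marrow-derived macrophages from both strains. Measure viral RNA and infectious titer relative to each strain's own control, confirming viability and viral growth.

Rank by survival those analogues that work in AG129 cells and reach adequate exposure. Take any that work only in wild-type cells off the ranking, mark them unresolved, and send them for testing in interferon-competent primary human cells.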